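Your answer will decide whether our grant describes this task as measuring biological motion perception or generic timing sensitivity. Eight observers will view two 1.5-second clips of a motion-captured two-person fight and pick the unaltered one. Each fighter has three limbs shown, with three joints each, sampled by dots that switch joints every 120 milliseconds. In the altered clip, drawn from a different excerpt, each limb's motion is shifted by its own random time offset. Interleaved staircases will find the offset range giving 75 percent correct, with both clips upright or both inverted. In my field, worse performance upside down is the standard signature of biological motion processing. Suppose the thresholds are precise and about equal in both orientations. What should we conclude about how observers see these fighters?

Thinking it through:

Shifting a whole limb in time disturbs its relation to the other limbs and to the opponent, but its three joints move together as before. Both clips therefore contain perfectly natural arms and legs, with the same kinds of articulation and gravitational acceleration. Our threshold measures sensitivity to coordination between limbs, while the information within each limb survives in both alternatives.

That matters when we invert the display. Inversion could impair the recovery of limbs from dots, their assembly into fighters, or both. If the cost falls mainly on recovering limbs, observers could see them less well upside down yet still extract enough to compare their timing. Provided the threshold is limited mostly by how loosely limbs are coordinated in a real fight, it would barely move. We could then get equal thresholds from observers who are using biological motion mechanisms.

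Could the brief dots simply prevent anyone from seeing bodies? A lifetime of 120 milliseconds limits tracking of individual joints, but still conveys local motion, and figures remain visible with such sampling, so we cannot assume that. Direct matching of the clips is also unlikely, since they come from different excerpts.

A generic cue does remain, though. Punches and recoils make several limbs accelerate together, and independent offsets smear those bursts. An observer could detect that synchrony without seeing a person, equally well in either orientation. Two quite different accounts thus predict the same result, and neither tighter staircases nor more observers would separate them.

We should conclude only that sensitivity to timing between limbs shows little dependence on orientation in this task. I am confident that this alone cannot tell us whether observers see fighters, and calling it generic timing risks a false conclusion. The grant should call it sensitivity to interlimb coordination and add one condition that offsets joints within each limb, upright and inverted. An inversion cost there would point to biological motion processing at a level our present manipulation leaves intact.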